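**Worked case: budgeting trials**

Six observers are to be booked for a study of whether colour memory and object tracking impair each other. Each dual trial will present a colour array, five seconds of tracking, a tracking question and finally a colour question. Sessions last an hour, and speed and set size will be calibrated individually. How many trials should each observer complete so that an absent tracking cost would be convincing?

The familiar concern, that one answer disrupts the next, cannot affect the tracking score, because tracking is reported first.

Before counting trials, however, notice that one task begins earlier and finishes later than the other. The enclosing task then tends to bear the loss, probably because observers favour the enclosed one. Here memory encloses tracking, so the tracking cost may be hidden despite calibration. More trials would only give a more precise estimate of a misleading zero.

The budget should therefore be drawn up for a design with a common time course. Present colours and tracking cues together for about 1.2 seconds, run retention and tracking concurrently, and show both probes together. Only then reveal which one answer is required.

Allow about 100 calibration trials per task, and then roughly 250 responses per task at each load. Since a dual trial now yields one response, this means 500 dual trials and 500 single-task trials. Book each observer for about 1,200 trials, including calibration.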